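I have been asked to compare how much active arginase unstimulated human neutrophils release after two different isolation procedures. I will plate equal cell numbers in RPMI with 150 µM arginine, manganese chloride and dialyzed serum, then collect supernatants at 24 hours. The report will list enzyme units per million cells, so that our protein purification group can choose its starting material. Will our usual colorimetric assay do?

I would need more if I were using these numbers to predict T cell suppression. In this medium, 24-hour supernatant boosts fresh, bead-activated T cells despite substantial arginase, and depletion suppresses them only with longer conditioning. That question requires proliferation assays with and without an inhibitor.

My report, though, concerns only how much active enzyme is released, and the assay measures exactly that. Nobody is inferring anything about T cells. I will run it with standards and medium blanks, stay within its linear range, and report units per million neutrophils for each procedure.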